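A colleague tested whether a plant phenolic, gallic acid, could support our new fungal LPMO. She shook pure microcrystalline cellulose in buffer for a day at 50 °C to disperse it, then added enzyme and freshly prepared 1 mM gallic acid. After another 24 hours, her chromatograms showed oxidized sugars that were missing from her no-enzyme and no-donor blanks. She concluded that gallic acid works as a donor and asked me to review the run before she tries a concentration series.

The step I considered most closely was the warm day before enzyme addition. Such a step can be costly when isolated lignin sits with the cellulose and must later provide all the electrons. Product can fall even though nothing leaves the tube, so those reactions are best assembled all at once from fresh lignin.

Her tubes contained no lignin. Only pure cellulose and buffer went through the wait, and the donor arrived freshly dissolved, together with the enzyme. It had no opportunity to age in the mixture. Her conclusion stands, and she can carry out the series in the ordinary way.

1. She should disperse the cellulose as before, using the same loading, time and temperature throughout.
2. She should make the gallic acid stock just before use and confirm that the highest dose does not shift the reaction pH.
3. She should start replicate tubes at each concentration by adding donor and a fixed amount of enzyme.
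4. She should retain the donor-free blank and run an enzyme-free blank at each concentration. A 1 mM ascorbate reference needs its own blank, since ascorbate adds peaks.
5. She should stop all reactions after the same interval, remove the solids and analyze the liquid by anion-exchange chromatography.
6. She should integrate the same oxidized sugar peaks in every trace, subtract the matching blank, and plot the mean and spread against concentration.

If she later switches to lignin as the only donor, she should keep it dry until the enzyme goes in. The case for that precaution is modest, and not every lab sees the same thing, so she should then check it with held and newly mixed replicates given equal time with enzyme. The present run needs no repeating, and I have told her to go ahead.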